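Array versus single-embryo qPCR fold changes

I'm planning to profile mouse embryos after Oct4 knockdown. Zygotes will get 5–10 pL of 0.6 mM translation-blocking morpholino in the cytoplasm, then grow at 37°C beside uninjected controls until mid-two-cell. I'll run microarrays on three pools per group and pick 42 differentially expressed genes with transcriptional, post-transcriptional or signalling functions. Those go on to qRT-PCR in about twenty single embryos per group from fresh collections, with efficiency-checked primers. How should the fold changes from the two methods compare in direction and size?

The signal begins as RNA in each embryo, a mixture of decaying maternal messages and new zygotic transcripts. The morpholino blocks Oct4 translation, so downstream transcripts can change without Oct4 mRNA itself falling. Puncture and morpholino loading could also alter transcripts, perhaps appreciably for some genes. However, both methods compare the same injected and uninjected conditions, so any such effect enters both fold changes. It would cause disagreement only if it differed greatly between collections, which is unlikely with consistent injection and staging.

Next, the RNA is extracted and copied into cDNA. Some is lost on surfaces or never copied, but proportional losses cancel in each gene's ratio between groups. Maternal messages can also lose or gain poly(A) tails, so oligo(dT) priming may leave behind molecules that random priming recovers. To reverse a result, the treatment would have to change tail length enough to outweigh the abundance change. That could affect an occasional gene, but is unlikely across 42, especially with matched priming.

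At detection, array background, cross-hybridization and saturation tend to compress ratios, whereas efficiency-checked qPCR retains a wider range. Selecting hits from three pools works in the opposite direction, since some were chosen partly for favourable noise. This matters mainly for marginal hits. In the final calculation, a pool approximates an arithmetic average of its embryos, so about twenty single embryos should estimate the same quantity if averaged on a linear scale, with a stable reference and with nondetects retained.

The two methods should therefore agree in direction for most of the 42 genes and correlate well in size. The qPCR changes will often be larger, particularly for strong effects, while a few weak hits will shrink or fail to repeat. This agreement would validate the expression differences, although attributing them specifically to Oct4 would need a control morpholino or rescue.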